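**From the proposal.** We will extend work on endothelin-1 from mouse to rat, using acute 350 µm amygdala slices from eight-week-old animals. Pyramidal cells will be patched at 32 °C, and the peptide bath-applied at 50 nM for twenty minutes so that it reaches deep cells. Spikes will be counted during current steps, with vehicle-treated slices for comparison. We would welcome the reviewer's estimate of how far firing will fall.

**Review.** My estimate turns on your bathing a whole tissue in a generous dose while watching only one cell. Heavy treatment can upset whatever keeps a preparation working, and the resulting failure resembles specific inhibition. Plant embryos placed on a hormone synthesis inhibitor straight after dissection can all die, for unknown reasons, and their failure to form new embryos then passes for an absolute need for the hormone.

Your measurement needs undisturbed tissue around the pipette, and that tissue contains contractile blood vessels. In mouse amygdala slices, endothelin-1 at 1 nM or more constricts them. Recordings destabilize, probably because the tissue moves, and spikes vanish. I suspect that rat cells will also fall silent at 50 nM, tempting you to report powerful neuronal inhibition. Vehicle constricts nothing, so it would not expose the error.

Please let the vascular threshold set the dose. Pilot 50, 100 and 200 pM, each on a fresh slice, while imaging a large vessel nearby. Take the highest concentration that leaves the vessel unchanged and series resistance within 15% of baseline for 30 minutes. If rat resembles mouse, that will be about 200 pM, and firing will be only partly reduced.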